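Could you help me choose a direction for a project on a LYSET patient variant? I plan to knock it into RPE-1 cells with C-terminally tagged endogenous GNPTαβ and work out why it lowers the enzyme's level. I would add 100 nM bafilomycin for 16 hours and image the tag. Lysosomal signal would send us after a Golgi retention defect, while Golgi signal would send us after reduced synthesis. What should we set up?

Settle lysosomal delivery without bafilomycin before choosing, because a retention defect could give either picture. Sixteen hours of the drug can leave poorly retained GNPTαβ staining in the Golgi. Whether RPE-1 cells do this is unknown, as the evidence is only qualitative staining in a single LYSET-null line.

Start with long-exposure tag blots of untreated variant and wild-type cells. Extra small bands probably reflect digestion, though they cannot place it. Then isolate lysosomes from both and probe for precursor, mature enzyme and fragments.

Alongside, give E64d, leupeptin and pepstatin A for 24 hours before both isolation and imaging. Don't skip this arm, since delivered enzyme may otherwise be digested below detection. Stain with Golgi and lysosomal markers, and include GNPTαβ-null cells for background. If these inhibitors show lysosomal signal, believe it over a Golgi pattern under bafilomycin.

Pursue retention if you see that signal in the variant, or if its lysosomes contain surplus enzyme or fragments in either arm. If you see neither, keep both explanations alive and measure synthesis directly.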